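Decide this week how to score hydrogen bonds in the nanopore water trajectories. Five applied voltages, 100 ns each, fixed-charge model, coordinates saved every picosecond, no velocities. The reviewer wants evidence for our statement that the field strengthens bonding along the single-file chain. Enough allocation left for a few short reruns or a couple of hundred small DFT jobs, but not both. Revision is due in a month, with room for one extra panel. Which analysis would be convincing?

I'll score the bonds by their free energy of formation from the existing trajectories and spend the allocation on DFT. Occupancy alone could just reflect dipole alignment, and fixed charges can't show electronic strengthening.

For neighbors away from the pore mouths, I'll take minus kT times the log of the bonded to unbonded ratio, using an oxygen separation under 3.5 Å and an angle under 30°. Errors come from 10 ns blocks, and the trend has to survive modest changes to both cutoffs.

For DFT, I'll take 20 well-separated snapshots each at zero, middle and top voltage, cut out six-water segments, and calculate the interaction across the central bond without reoptimizing. The whole segment plus two counterpoise halves makes 180 jobs at ωB97X-D/def2-TZVPD. Each set needs the same field, excluding the segment's own contribution. I'll run a few first to check that the effect can be resolved above the scatter.

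The panel shows both energies against voltage. If only the free energy shifts, I'll change the claim to say that the field stabilizes the bonded chain.

Reruns only win if the reviewer specifically wants dynamics or spectra, since picosecond frames miss brief breaks and all the stretching motion.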